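Anyone watching single molecules in tiny metal wells would naturally assume that a flash from a labelled protein means it has found its anchored partner. Yet protein clinging to the well lights up too, so the partner seems occupied more often than it is.

Likewise, people mapping protein-bound RNA assume that nitrocellulose keeps only RNA attached to protein. Some membranes also keep unattached RNA, and nobody knows why. The chemistry may differ, but both signals include material caught by the apparatus.

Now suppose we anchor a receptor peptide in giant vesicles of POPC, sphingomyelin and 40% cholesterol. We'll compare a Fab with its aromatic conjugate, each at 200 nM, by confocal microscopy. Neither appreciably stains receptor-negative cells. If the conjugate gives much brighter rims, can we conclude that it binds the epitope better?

Again we have a broad surface offering countless weak contacts, and a detector that counts whatever lands. Our bilayer is the well, and we could mistake a liking for lipid for improved recognition.

Don't let those cells reassure you. They are probably protected by their carbohydrate coat. Aromatic-conjugated Fabs can bind bare vesicles with no epitope at all, and cholesterol makes it worse. So give your vesicles a substitute coat of about 3 mol% DSPE-PEG2000. Titrate from 0 to 5 mol%, and take the least that brings the conjugate down to the plain Fab's background on peptide-free vesicles. Then compare again, and believe the improvement only if it appears with the intact epitope and vanishes with a nonbinding alanine mutant.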